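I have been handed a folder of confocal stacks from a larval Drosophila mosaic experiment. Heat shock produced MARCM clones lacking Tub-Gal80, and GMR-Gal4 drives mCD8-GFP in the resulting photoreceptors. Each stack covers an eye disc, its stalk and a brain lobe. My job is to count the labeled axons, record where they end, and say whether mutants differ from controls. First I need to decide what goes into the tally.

What would I see with no clones at all? My instinct says darkness, but I should expect one green bundle, because Bolwig's nerve stays labeled despite Gal80. This larval optic nerve passes the lamina, so tallying it would invent one deep projection per hemisphere.

I will locate it first, following it across the disc and down the stalk, and leave it out. Every axon I accept must lead back to a green cell body in the disc. The expectation rests on slim evidence, so I will request unshocked larvae of the complete genotype to confirm it.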